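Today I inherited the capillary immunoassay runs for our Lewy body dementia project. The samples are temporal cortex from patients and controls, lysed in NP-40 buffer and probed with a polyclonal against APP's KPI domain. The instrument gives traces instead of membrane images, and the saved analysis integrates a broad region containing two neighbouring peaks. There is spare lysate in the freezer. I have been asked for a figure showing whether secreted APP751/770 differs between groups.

I need to know what each peak is before accepting that area. On cortex westerns, anti-KPI can show an extra species near 100 kDa, perhaps APLP2 or immature APP, which antibodies to the cleaved ends of sAPPα and sAPPβ do not see. Capillaries would not remove it, and integrating it could distort my comparison. The observation rests on one antiserum, and apparent sizes shift between platforms, so I must make my own assignment.

I'll run pooled lysate with anti-KPI, anti-sAPPα and anti-sAPPβ in adjacent capillaries. The KPI peak I want lines up with the larger sAPPα species, since the smaller one comes from KPI-free APP695. I'll integrate from the valley upwards, list any unmatched lower peak separately, and settle a rule for merged peaks before seeing diagnoses.

Even then, my axis cannot say "secreted". NP-40 extracts full-length APP, which is too close in size to separate reliably. I'll plot normalised, pooled APP-KPI, and use the upper peaks from the two cleavage-specific antibodies for the secretion figure.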